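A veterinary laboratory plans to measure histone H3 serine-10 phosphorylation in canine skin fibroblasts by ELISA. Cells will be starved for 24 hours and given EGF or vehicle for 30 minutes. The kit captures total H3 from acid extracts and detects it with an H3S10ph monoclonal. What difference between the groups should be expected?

Detection here requires one short stretch of protein to be recognizable. Anything else attached to that stretch can exclude the probe, making a growing population appear static. Amyloid fibrils formed with an amphipol polymer, for instance, are obvious by electron microscopy yet barely brighten thioflavin T, possibly because polymer blocks the dye's access.

In the ELISA, H3 dimethylated at lysine 9 will be captured, but many detection antibodies will overlook its phosphate. In human fibroblasts, this form can carry the whole detectable EGF increase. The kit may thus show little difference even in responsive cells. For dog cells this remains conjecture, particularly as laboratories' results are mixed.

To settle it, obtain an H3K9me2S10ph antibody and confirm that it binds only the dual mark among unmodified, singly and doubly modified peptides, spotted at 0.5 and 1 µg. Blot the extracts with it alongside the conventional assay, using cultures with matching cell cycle profiles. If only the dual mark rises, adopt it as the main readout.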